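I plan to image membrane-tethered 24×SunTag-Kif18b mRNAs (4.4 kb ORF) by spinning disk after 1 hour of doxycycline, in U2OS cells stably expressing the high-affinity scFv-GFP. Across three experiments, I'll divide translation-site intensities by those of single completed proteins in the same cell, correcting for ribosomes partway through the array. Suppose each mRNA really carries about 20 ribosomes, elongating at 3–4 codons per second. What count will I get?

You should get about 20 ribosomes per mRNA after correction, with individual mRNAs scattered around that value.

Your ORF is about 1,470 codons long, and the SunTag array occupies roughly the first 580. With ribosomes evenly spaced, about 40% are within the array and carry half the epitopes on average, while the other 60% carry all 24. The average nascent chain is thus about 0.8 times as bright as a completed protein. A translation site should measure roughly 16 protein equivalents, which your correction converts to 20.

The count would come out low if antibody binding lagged far behind synthesis, but the timescales are favorable. At 3–4 codons per second, a new epitope emerges every 6–8 seconds, and a ribosome spends 6–8 minutes on the ORF. Assuming a typical antibody on-rate and scFv-GFP at a few hundred nanomolar, binding should take roughly seconds to a few tens of seconds. A 10-second lag leaves only the newest one or two epitopes bare, and only on chains in or just past the array. That costs around 3% of the signal, or less than one ribosome. Losing half the signal would take a lag of minutes.

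The short induction also limits the buildup of completed protein that could soak up free antibody, and calibrating within the same cell cancels any shared shortfall in epitope occupancy or GFP maturation. Your corrected count corresponds to about one ribosome every 220 nucleotides.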